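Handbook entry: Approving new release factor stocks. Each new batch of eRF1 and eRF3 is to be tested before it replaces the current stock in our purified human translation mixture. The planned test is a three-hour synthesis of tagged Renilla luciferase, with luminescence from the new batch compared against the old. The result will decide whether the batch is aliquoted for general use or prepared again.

1. Include reactions without either release factor. Omission only slightly dims long reactions, so a dead batch could pass on luminescence.
2. Assay activity and blot every reaction for the reporter's N-terminal tag. Omission shifts some product into slower, RNase-resistant bands.
3. Choose the readout from these controls, because results differ between labs. Use activity if omission sharply lowers it, and otherwise use the shift. If neither changes, measure peptide release directly and test for contamination.
4. Approve the batch only if it matches the old stock on that readout.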